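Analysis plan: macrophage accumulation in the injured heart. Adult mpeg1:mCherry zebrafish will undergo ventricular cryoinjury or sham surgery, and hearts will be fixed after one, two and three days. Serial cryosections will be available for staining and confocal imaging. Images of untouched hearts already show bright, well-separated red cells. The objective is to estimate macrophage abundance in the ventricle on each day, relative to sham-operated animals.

A quick tally of red cells could understate accumulation and misplace its peak. In acutely lesioned zebrafish retina, many apparent macrophages lack mCherry, even though essentially all control leukocytes express it. Good labelling in untouched hearts therefore cannot validate the reporter after injury. The evidence is limited to one retinal lesion model, so we will measure the shortfall in heart directly.

1. We will cut 5 µm sections, select three or four non-adjacent ones per fish, and reserve their neighbours.
2. Sections will be blocked in 20% goat serum for 30 minutes, incubated overnight with titrated rabbit anti-zebrafish L-plastin, and given a far-red secondary for one hour, followed by DAPI.
3. We will outline the ventricle, including the wound, and exclude free blood in the lumen.
4. The primary count will include every intact nucleus surrounded by L-plastin-positive cytoplasm. It will be made with the red channel hidden, because requiring mCherry, even as a second marker, would restore the bias. Engulfed pyknotic nuclei will be excluded.
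5. Counts will be expressed as 100 × count / ventricular outline length in µm, and averaged per fish. Raw counts and dimensions will also be reported, since injury can change ventricular shape.
6. At every time point, neighbouring sections will be stained for Mpx and with H&E. Irregular outlines, vacuoles and ingested debris will indicate macrophages, and banded or segmented nuclei will indicate neutrophils.
7. If macrophage morphology dominates and neutrophils are rare, the count will stand as a macrophage estimate. Otherwise, we will subtract neutrophil density or report total leukocytes. Neutrophils may well be numerous in early heart wounds.
8. We will then reveal the red channel and calculate 1 − (double-positive cells / L-plastin-positive cells) for each group and day, noting that this includes any neutrophils.

Lymphocytes will not have been formally excluded, and reporter status will not be used to infer whether a cell is resident or recruited.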